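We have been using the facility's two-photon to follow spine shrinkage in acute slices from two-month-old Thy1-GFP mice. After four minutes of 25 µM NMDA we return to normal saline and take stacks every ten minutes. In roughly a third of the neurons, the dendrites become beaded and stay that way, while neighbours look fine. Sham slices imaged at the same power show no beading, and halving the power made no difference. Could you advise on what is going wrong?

This looks like NMDA excitotoxicity. Four minutes at 25 µM is fairly strong for adult slices, and persistent beading reflects sodium, water and calcium overload. Neighbouring neurons differ in depth, cutting damage and tolerance, so a borderline dose injures only some. Your sham and power controls make photodamage unlikely.

These are the causes I would tackle, likeliest first:

1. The stimulus is too strong and probably continues into the wash. At this age, even 20 µM for three minutes can leave some hippocampal neurons permanently depolarised after saline alone. Use that dose, then switch straight to 100 µM APV (AP5) for five minutes to block lingering NMDA, giving shams the APV too. This permits synaptic depression, but its effect on spines is less certain, so check that beading falls and shrinkage survives. Keep magnesium at 1.3 to 2 mM, try 15 µM NMDA if needed, and choose the mildest treatment that still shrinks spines.
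2. Washout is slow. The pool under a dipping objective can exchange poorly, so run fluorescein through without a slice and image its clearance at the focal point. Aim for 3 to 4 mL/min with a small bath and short tubing, and match the line delays so that APV arrives just as NMDA delivery ends.
3. Some neurons are already compromised. Choose cells 50 to 100 µm deep with smooth, uncut main dendrites, and use NMDG protective recovery when slicing.
4. Oxygen is marginal during treatment. Bubble the NMDA reservoir too, use tubing with low gas permeability, raise the slice on a mesh and keep the bath near 30 °C.

Your existing stacks offer the quickest check. If the beaded cells were shallower or had severed branches, improve cell selection. If losses cluster late in the day, suspect slice health, and if neither pattern appears, concentrate on dose and washout. Next session, take an extra stack about two minutes into the wash, because transient beading could be escaping your ten-minute interval.

Exclude beaded neurons entirely, using a rule set in advance, and report how many there were. Swelling distorts spine measurements, so also check that shaft width and brightness stay stable in the cells you keep. Shrinkage should be blocked by 50 µM D-AP5 present throughout the NMDA, though injury will be too.

If no dose separates shrinkage from beading, try three- to four-week-old mice, or use low-frequency glutamate uncaging at single spines, which spares the rest of the neuron.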